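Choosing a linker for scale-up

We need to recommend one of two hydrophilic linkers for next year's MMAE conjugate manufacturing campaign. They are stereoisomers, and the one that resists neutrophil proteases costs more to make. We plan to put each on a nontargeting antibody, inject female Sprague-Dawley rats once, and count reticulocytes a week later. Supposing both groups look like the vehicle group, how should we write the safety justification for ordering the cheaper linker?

Reticulocyte counts a week after one injection can be near normal for two conjugates whose marrow toxicity differs greatly. With a matched hydrophilic pair, four weekly doses produce marked depletion with the protease-sensitive linker and minimal depletion with the resistant one. Your proposed justification could therefore commit the campaign to the more toxic compound.

The fix is to allow about a month for repeated dosing before placing the order.

1. Prepare both conjugates on the same nontargeting antibody, with about four drugs per antibody and matching hydrophobicity.
2. Verify that they are cleaved differently. Incubate versions carrying eight drugs per antibody, at 500 ng/µL, with neutrophil elastase or proteinase 3 at 10 ng/µL for 2 hours at pH 7.5 and 37 °C. Analyze the products by mass spectrometry.
3. Verify that nonspecific binding is similar. Hold fluorescently labeled conjugates in plasma for 96 hours at 37 °C, then compare high-molecular-weight species by size-exclusion chromatography.
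4. Inject vehicle or either conjugate at 10 mg/kg intravenously on days 1, 8, 15 and 22. This is the change that matters most, so continue even if the first week looks clean. Three rats per group can expose a large effect, while five or six give more margin for a costly decision.
5. Check that antibody exposure is comparable, and measure unconjugated MMAE. Expect more from the sensitive linker.
6. Count neutrophils and reticulocytes before the day 8 injection and on days 23 and 29. Include day 5 if the justification will describe the injury as delayed.
7. On day 29, grade myeloid and erythroid cellularity in sternum and femur. If both conjugates severely deplete the marrow, try a lower dose first.

Hold the manufacturing order until the day 23 and 29 counts and the histology are available, and write the recommendation from those.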